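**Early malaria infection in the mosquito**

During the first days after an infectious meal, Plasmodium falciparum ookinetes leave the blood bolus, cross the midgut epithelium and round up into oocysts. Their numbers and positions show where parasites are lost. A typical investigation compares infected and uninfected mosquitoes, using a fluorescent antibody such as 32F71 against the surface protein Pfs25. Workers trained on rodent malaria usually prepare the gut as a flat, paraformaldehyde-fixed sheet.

A quick reading of such sheets could declare heavily infected mosquitoes parasite-free, because 32F71 apparently fails to bind paraformaldehyde-fixed ookinetes. Uninfected controls are blank either way and give no warning. The evidence is limited, so first compare fixed and unfixed portions of known positive material. Use this clone on intact, unfixed guts at 56–62 hours for early oocysts, or on air-dried bloodmeal smears fixed for two minutes in ice-cold acetone. Locate invading ookinetes at 28–32 hours in Giemsa-stained serial sections, or with a separately validated stain.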